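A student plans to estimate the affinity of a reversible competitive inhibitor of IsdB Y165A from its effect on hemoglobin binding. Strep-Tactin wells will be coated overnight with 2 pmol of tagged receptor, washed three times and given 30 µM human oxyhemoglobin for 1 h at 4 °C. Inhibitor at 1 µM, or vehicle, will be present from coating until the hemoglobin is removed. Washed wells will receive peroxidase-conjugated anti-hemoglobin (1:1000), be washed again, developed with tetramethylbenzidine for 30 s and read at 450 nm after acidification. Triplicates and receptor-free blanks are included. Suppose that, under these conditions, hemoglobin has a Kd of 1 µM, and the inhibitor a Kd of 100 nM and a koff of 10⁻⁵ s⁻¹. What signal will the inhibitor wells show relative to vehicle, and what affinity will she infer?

At equilibrium, hemoglobin occupancy would be 30/31 with vehicle and 30/(1 + 30 + 10) with inhibitor, giving about 76% relative signal. Converting signal to affinity this way assumes that both ligands equilibrate during the hemoglobin hour, which neither blanks nor triplicates can check.

Hemoglobin binding itself is unlikely to be too slow. At 30 µM, even a modest association constant of 10³ M⁻¹ s⁻¹ fills free receptor within a few minutes.

The inhibitor is different. Its association constant is koff/Kd, or 100 M⁻¹ s⁻¹, so at 1 µM it approaches equilibrium at 1.1 × 10⁻⁴ s⁻¹, a half-time of about 1.75 hours. Overnight coating is long enough for it to occupy about 91% of the receptor. Its dissociation half-life is about 19 hours, so only 3.5% of those complexes release during the hemoglobin hour. Hemoglobin can therefore take only the 9% initially free plus about 3% newly vacated. This follows directly from the stated constants and is large enough to dominate the result.

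Assuming linear detection, the inhibitor wells will show about 12 to 13% of the vehicle signal. Solving 0.125 = 31/(31 + 1 µM/Ki) gives an apparent Ki near 5 nM, roughly twentyfold tighter than the true 100 nM. Reaching competitive equilibrium would take days, over which oxyhemoglobin and the coating may deteriorate. A better approach is to titrate inhibitor to equilibrium without hemoglobin, allowing longer at low concentrations, then use a brief hemoglobin pulse to report free receptor and fit without a competition correction.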